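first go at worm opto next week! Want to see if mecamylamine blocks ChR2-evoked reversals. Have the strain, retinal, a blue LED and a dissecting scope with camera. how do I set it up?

I'd compare vehicle and mecamylamine in worms grown with and without retinal, using a light pulse that's just strong enough to give reliable reversals.

1. Seed NGM plates with OP50 containing 100 to 500 µM all-trans retinal, diluted from a 100 mM ethanol stock. Make ethanol-only plates too, and wrap everything in foil.
2. Pick L4s onto them the day before testing and keep them at 20°C. If responses are weak, raise worms on retinal from hatching.
3. Make drug and vehicle plates a day ahead. Mecamylamine hydrochloride dissolves in water. The cuticle limits uptake, so I'd pilot 10 µM, 100 µM and 1 mM in the agar, with an hour's exposure.
4. Measure the LED at the agar surface and start near 1 mW/mm² at about 470 nm. View under dim red light, with an amber filter protecting your eyes and camera, and make sure light onset is marked in the video.
5. Using one-second pulses, adjust the intensity until about 70 to 80% of vehicle trials give a reversal. Saturating light can hide a partial block.
6. Move worms to unseeded plates with the same drug concentration and wait a fixed ten minutes. Give each worm five pulses, 45 to 60 seconds apart, during forward crawling.
7. Score blind for reversals starting within two seconds of onset, plus reversal length and baseline speed. Aim for 20 to 30 worms per group across three days, with one response fraction per worm.

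The no-retinal groups matter because worms naturally avoid blue light. If they reverse often, dim or shorten the pulse, or move to a lite-1 background later. Judge any reversals that survive the drug against the drugged no-retinal worms, in case it changes their response to light.

Mecamylamine can also affect nicotinic receptors at the neuromuscular junction, so check that treated worms still crawl and can back up after a firm head touch. If nothing changes at any dose, try longer exposure and check whether it blunts a nicotine response before trusting the negative.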